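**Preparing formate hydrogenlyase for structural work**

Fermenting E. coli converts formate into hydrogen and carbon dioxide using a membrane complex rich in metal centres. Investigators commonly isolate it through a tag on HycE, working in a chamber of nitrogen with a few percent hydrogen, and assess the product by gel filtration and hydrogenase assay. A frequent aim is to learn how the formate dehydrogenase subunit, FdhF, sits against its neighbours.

The hydrogen in the chamber is a substrate of this enzyme. Complex purified under it remains highly active but loses nearly all FdhF, possibly because reduction weakens binding. To study FdhF contacts, grow the cells fermentatively, then work in air from lysis onward. Some FdhF stays bound, although the [NiFe] site appears damaged and results must be reported as air-exposed. Reserve anaerobic purification for activity and active-site studies. The evidence is limited, so confirm retention through co-elution of the 80 kDa band and mass spectrometry. Protecting cofactors does not guarantee preserving subunit contacts.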